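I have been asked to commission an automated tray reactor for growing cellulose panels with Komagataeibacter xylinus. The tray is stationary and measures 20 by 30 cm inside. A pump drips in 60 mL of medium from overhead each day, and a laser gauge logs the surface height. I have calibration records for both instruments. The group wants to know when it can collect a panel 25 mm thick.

A date extrapolated from the laser readings could promise a panel and deliver loose sheets. My pump adds only 1 mm daily, but that can drown a floating pellicle and start another above it. I need the first one rooted in place, so I will clamp stainless mesh horizontally at the initial fill line before inoculating. I'll order a 1 mm aperture. A 0.2 mm weave would offer no ingrowth, and 2 mm would cost me more cellulose on peeling. Those sizes are rough guidance, so I'll inspect the grip and slice the first panel to check bonding.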